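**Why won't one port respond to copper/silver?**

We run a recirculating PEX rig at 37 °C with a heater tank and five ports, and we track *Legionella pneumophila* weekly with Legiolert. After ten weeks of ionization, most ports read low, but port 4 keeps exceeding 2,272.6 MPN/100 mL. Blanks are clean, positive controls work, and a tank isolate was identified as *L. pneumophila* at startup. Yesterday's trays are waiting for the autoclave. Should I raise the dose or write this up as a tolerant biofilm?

Rescue those trays before you do either. Other bacteria can turn Legiolert wells brown or cloudy, and one living in port 4 could fill the tray every week, just as a tolerant population would. Your controls cannot identify what grew, and neither would dilution. The tank isolate doesn't settle it, because a tank can give true positives while a port on the same rig gives mostly false ones.

1. **Confirm wells from every tray.** This matters most. Under BSL-2 containment, draw liquid from randomly selected large and small positive wells and run *L. pneumophila*-specific PCR.
2. Test enough for your claim. When all n wells confirm, the one-sided 95% lower limit on the true fraction is 0.05^(1/n). Five wells get you 55%, and ten get you 74%.
3. If they all pass, give the MPN and the number tested. If any fails, test the other positives and recompute from confirmed large and small wells, or call the tray unquantifiable. Don't scale the MPN by the pass rate. The conversion is nonlinear, and your 2,272.6 is only a lower bound on whatever grew.
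4. Streak failed wells on BCYE agar and retest the colonies. Identify anything that keeps appearing by 16S rRNA gene sequencing.
5. From now on, take about a liter at each point and concentrate the spare water for BCYE plates and qPCR. Suspect interference if trays saturate while plates are negative and qPCR is only occasionally positive. DNA without growth can also come from dead or nonculturable cells.

Mark readings from discarded trays as presumptive, resample, and decide on dosing from confirmed numbers. Even if port 4 proves mostly false, that won't show that *L. pneumophila* is gone, that ionization works, or that the metals caused the interference. You might later confirm less often at points that consistently pass under stable conditions.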